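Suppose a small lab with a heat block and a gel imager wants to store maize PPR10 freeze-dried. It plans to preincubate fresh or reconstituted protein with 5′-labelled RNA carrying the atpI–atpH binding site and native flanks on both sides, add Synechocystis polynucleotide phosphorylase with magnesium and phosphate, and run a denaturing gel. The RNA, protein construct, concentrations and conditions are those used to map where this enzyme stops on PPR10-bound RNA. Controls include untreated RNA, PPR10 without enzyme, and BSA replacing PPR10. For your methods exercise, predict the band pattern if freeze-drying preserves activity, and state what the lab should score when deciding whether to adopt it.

Polynucleotide phosphorylase uses phosphate to degrade RNA from the 3′ end, so it will remove the downstream flank until bound PPR10 stops it. The upstream flank and 5′ label stay attached. Active PPR10 therefore gives you a discrete shortened band, or tight cluster, extending from the labelled end to just beyond the binding site. It will be longer than the minimal footprint, and little full-length RNA need survive.

Untreated RNA and PPR10 without enzyme should both stay full length. With BSA and enzyme, the label should mostly end up in very short products. If freeze-drying preserves activity, the reconstituted lane should match the fresh lane, whereas dead protein should resemble BSA. Scoring full-length RNA as protection would actually reward failed digestion.

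Could the shortened band appear without functional PPR10? A stall caused by RNA structure would also show with BSA, and cleavage by a contaminating nuclease would show without enzyme. A tail too short for the enzyme to engage, or a product too close to full length to resolve, is unlikely because this RNA and these conditions already served to map the stop.

The concern that remains is saturation. Mapping conditions generally use enough protein to occupy nearly all the RNA. I am assuming that applies here, but if so, a preparation that had lost half its activity or more could give a band as strong as the fresh one. None of the listed controls would expose that, and the lab could adopt a damaging storage method on the strength of identical lanes.

The lab should therefore score the fraction of input label in the PPR10-dependent shortened band, at the position given by fresh protein, across matched twofold dilutions of both preparations that extend below saturation. If the two curves agree within replicate scatter, there is little risk of a substantial hidden loss, and it can adopt freeze-drying for the storage period tested.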